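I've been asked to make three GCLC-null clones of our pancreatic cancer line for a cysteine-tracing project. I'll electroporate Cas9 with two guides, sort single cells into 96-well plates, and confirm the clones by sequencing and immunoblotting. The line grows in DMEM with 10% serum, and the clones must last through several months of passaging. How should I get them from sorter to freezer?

I'm removing a metabolite with many jobs, and then asking lone cells to manage without it for weeks. It's tempting to cover its best-known job and call that a rescue. But the best-known job needn't be the one whose loss kills, and a wrong guess selects for cells that escaped editing.

My guess would have been ferroptosis, since GPX4 uses glutathione. Yet these knockouts can die largely by apoptosis, without accumulating lipid peroxides. With vitamin E, I could end up holding only clones that still make GCLC. Nor can I count on glutathione ethyl ester, which can leave the pool empty even at 3 mM.

The working recipe isn't something I could derive. It is 3 mM plain reduced glutathione (0.92 mg per mL of medium, freshly dissolved in water) plus 100 µM β-mercaptoethanol (55 mM stock at 1:550). I'll use both from sorting onwards, because glutathione alone can look fine for four days and then yield almost no colonies. I'll keep the slow clones too.

Other labs' results are mixed, so I'll check my first confirmed clone at 2,000 cells per 60 mm dish, with and without the supplements, and count colonies on days 10 and 17.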